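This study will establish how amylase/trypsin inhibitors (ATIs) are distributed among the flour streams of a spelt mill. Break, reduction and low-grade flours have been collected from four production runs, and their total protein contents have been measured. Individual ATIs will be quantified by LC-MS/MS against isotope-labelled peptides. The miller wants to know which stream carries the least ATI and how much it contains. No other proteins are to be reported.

The natural first choice would be hot propanol/Tris/DTT with acetone precipitation, because it recovers almost all flour protein. However, that yield mainly reflects gluten. In bread wheat, this route tends to understate summed ATI, especially 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, without improving CM-type recovery. Streams with different ATI profiles could therefore be misranked.

Our primary analysis will instead use two 30-minute, room-temperature extractions of 50 mg flour, each in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8). Combined supernatants will be vacuum-dried, taken up in 1:1 Tris (pH 8.5) and 1-propanol, and spiked with labelled peptides. Reduction, alkylation, drying and overnight trypsin digestion will follow.

Each ATI will be expressed as mg/g = whole-extract nmol × kDa ÷ mg flour, and also per total protein. No conversion factor between extractions will be applied.

Findings vary between laboratories and may not transfer to spelt. Replicates of each stream will therefore undergo both preparations first. We will compare individual ATIs before fixing one protocol for all samples.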